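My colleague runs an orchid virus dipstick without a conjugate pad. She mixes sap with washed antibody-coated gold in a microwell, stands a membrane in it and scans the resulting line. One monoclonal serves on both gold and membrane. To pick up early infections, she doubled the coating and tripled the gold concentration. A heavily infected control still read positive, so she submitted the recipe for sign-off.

That control cannot show an improvement. In a well too, either increase may hide epitopes from the capture line, despite washing and the virus's repeating coat.

Before approval, she should test 0.5, 1, 1.5 and 2 times the minimum salt-stable coating, each at optical densities of 0.5, 1, 2, 4, 6 and 8, keeping volume constant. Duplicate weak positives and blanks will identify the strongest stable, clean combination. Certain assays want about 0.5, while others benefit up to a background ceiling around 4–6. With results inconsistent between labs, she must check hers.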